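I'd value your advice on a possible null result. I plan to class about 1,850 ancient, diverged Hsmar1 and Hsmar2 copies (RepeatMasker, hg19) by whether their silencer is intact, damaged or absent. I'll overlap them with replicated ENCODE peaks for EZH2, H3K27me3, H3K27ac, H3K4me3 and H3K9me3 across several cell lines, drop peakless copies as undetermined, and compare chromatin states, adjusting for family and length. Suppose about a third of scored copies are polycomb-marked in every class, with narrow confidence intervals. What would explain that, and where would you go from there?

Suppose this null were wrong despite replicated peaks and narrow intervals. The unseen step would lie before the comparison, in deciding which copies could be scored.

One candidate is mappability, since repeats can lack peaks because their reads are discarded. To conceal a real effect, this would have to remove polycomb-marked copies preferentially from the intact class. These elements, however, have accumulated mutations independently for tens of millions of years, so many reads will map uniquely. They are also only about 1.3 kb at most, while H3K27me3 domains usually extend well into flanking DNA. Some losses are likely, but hardly enough to flatten a strong difference. A mappability track would confirm this cheaply.

The other candidate is dropping peakless copies, which makes the result a proportion among marked copies. A silencer could raise the overall chance of being marked without changing that proportion, but it would have to increase the other states in step with polycomb. That is an unlikely coincidence for a specific polycomb recruiter. Converting even a fifth of the non-polycomb scored copies would raise one third to about 47%, which narrow intervals should reveal.

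The likeliest explanation is therefore a real lack of association: these old insertions mostly carry the chromatin of their surroundings, whatever their silencer status. A sequence classed as intact may have lost function through point mutations, or may be too weak to override its neighbourhood. The result argues against a substantial general effect in these cell lines, while leaving open activity in the ancestral element or at a few loci.

The next step is to report the peakless fraction by class and compare each copy's signal with its flanks and matched genomic intervals. Similar signals would support regional inheritance of the marks. Consensus and present-day silencer sequences could then be tested in reporters at one fixed genomic site to establish whether activity has decayed.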